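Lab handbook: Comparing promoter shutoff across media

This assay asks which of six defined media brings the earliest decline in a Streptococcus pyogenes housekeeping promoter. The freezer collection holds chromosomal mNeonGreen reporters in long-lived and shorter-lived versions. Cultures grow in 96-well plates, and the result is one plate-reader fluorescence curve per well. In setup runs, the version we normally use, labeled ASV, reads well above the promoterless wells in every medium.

The ASV degradation tag becomes a problem when single S. pyogenes cells must be seen by widefield microscopy. They are almost invisible, so the slower, brighter LDD tag is preferable there. This assay reads whole wells and already has ample signal.

1. Keep ASV, because its faster turnover follows shutoff more closely.
2. Subtract matching promoterless wells, since background varies among media.
3. Block translation in parallel wells and calculate k = −ln(F(t)/F(0))/t, because decay may vary too.
4. Compare the curves as usual, allowing for growth and those decay rates.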